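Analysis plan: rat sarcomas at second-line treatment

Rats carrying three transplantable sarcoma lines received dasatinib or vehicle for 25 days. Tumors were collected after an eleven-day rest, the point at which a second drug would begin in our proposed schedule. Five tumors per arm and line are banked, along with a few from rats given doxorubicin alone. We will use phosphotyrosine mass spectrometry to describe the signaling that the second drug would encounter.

Phosphotyrosine intensities arise from the balance of kinase and phosphatase activity in whatever cells a tumor contains when frozen. Weeks of treatment can shift that state well beyond plasma clearance. In xenografts, dasatinib targets can remain less phosphorylated for one to three weeks, so we will not assume that the rest restored baseline. We expect a decrease, although the evidence is limited and may not transfer to rat sarcomas.

1. We will analyze banked tumors before dosing more rats, using only those frozen immediately, because ischemia changes phosphotyrosine. Size and time since dosing will be recorded.
2. Peptides will receive isobaric tags and undergo phosphotyrosine antibody enrichment followed by metal affinity.
3. Channel medians from the immunoprecipitation supernatant will set the loading correction. Phosphopeptide medians could conceal widespread suppression.
4. To remove baseline differences, we will calculate log2(treated intensity / mean vehicle intensity) within each line. We will test across lines, apply Benjamini–Hochberg correction and confirm the direction in each.
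5. We will look for Src family kinases declining with tensin, annexin, protein kinase C delta, CDCP1 and delta-catenin, and run kinase enrichment on the decreased phosphoproteins.
6. We will check that DDR1 and ephrin receptors also decline and that doxorubicin gives another pattern. We will ask whether size, protein abundance or immune content explains the changes.
7. To explore dependence, we will run kinase enrichment on sites more than 1.5-fold above the cohort mean in each line's vehicle tumors. Three lines cannot validate a predictor.

A coordinated decrease will mean that the second drug would meet a tumor still altered by the first. Neither regrowth nor unremarkable RNA sequencing will count as recovery. Timed collections with tumor drug measurements would be needed to establish duration and to separate retained drug from a lasting tissue change.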